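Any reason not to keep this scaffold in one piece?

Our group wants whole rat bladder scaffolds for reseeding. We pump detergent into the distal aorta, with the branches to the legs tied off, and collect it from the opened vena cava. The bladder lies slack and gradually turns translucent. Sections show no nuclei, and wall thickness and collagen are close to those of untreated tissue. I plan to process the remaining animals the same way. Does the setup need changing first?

No, carry on as planned.

There is a drainage problem to watch for when detergent is pumped through the ureters into the bladder cavity and has only the urethra as an exit. The organ fills, its wall thins, and it loses much of its collagen and glycosaminoglycan while retaining more DNA. In that arrangement, you would cut off the apex to let the fluid escape.

Your detergent, however, goes in by the aorta and out by the vena cava. It travels through blood vessels, and the cavity is not being pumped full, which fits the slack bladder you describe. Advice about an outlet for luminal flow does not apply to vascular perfusion. Removing the apex would only sever vessels and spoil the whole organ you want.

Finish with the ordinary quality checks. Rinse thoroughly, measure DNA against the customary limit of 50 ng per milligram of dry tissue, and add a glycosaminoglycan assay alongside your collagen measurement. Then confirm that a scaffold extract is not cytotoxic before you reseed.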